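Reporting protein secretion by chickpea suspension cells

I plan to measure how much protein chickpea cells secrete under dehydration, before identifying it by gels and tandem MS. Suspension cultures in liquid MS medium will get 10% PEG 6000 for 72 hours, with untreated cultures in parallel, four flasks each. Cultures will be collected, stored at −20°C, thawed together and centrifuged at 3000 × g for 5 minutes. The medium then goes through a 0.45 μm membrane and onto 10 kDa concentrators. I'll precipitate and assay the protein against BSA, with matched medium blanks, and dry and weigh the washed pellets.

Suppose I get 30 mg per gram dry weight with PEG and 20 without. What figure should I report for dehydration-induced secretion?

Subtraction suggests an extra 10 mg per gram dry weight, or a 50% increase. That counts as secretion only if the cells stayed intact until they were separated from the medium.

Your cultures are frozen and thawed before centrifugation, which ruptures plant cell membranes and releases soluble intracellular protein. That protein passes through the 0.45 μm filter, is retained by the concentrator and is assayed along with anything secreted. Protein makes up very roughly 100–300 mg per gram of dry cells, so leakage of a tenth or so could supply your entire signal. Medium blanks cannot correct for this. Nor can you assume that it cancels between groups, because PEG changes cell water content and susceptibility to freezing.

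Repeat the experiment, gently removing the cells from fresh cultures and freezing only the filtered medium. Check viability and a cytosolic marker, such as glucose-6-phosphate dehydrogenase, to assess damage from PEG itself.

You have no secretion figure to report yet. The 30 and 20 mg/g describe protein in the medium after freezing and thawing.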